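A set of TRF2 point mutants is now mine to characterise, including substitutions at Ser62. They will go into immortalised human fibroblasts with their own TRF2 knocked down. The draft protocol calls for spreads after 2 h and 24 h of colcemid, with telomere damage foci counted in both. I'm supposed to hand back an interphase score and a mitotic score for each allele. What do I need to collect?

A rushed table would mark the Ser62 mutants as defective in interphase because of their 2 h foci. In these cells they actually protect interphase telomeres, despite that early metaphase damage. Subtracting the early count would also erase any mitotic damage it contains.

I therefore need untreated nuclei for every allele, scored for γH2AX at telomeres against wild-type rescue, with knockdown alone to prove the stain detects damage. I'll hand back three numbers per allele: the direct interphase count, the 2 h count and the 24 h count.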